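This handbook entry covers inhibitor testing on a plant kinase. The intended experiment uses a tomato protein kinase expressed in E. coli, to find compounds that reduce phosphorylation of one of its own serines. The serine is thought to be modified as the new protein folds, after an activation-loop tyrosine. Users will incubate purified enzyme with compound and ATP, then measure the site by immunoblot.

The detail that matters is the timing: a site modified during folding may no longer react in purified protein. In DYRK1A, wild type gains essentially no Ser97 phosphate with ATP, even after cold expression or dephosphorylation. Cold-expressed Y319E does, probably by mimicking a necessary phosphotyrosine. For the tomato enzyme, this is a reason to check before screening.

1. Test dephosphorylated wild type with ATP. If it readily regains the serine phosphate, the ordinary preparation will serve.
2. Otherwise, try glutamate or aspartate at each prerequisite phosphorylation site. Express these variants and wild type cold, starting with 24 hours at 6 °C, to limit phosphorylation in the bacteria.
3. Check solubility, because acidic substitution at the wrong tyrosine can cause aggregation.
4. Blot each protein with and without ATP, using the site-specific antibody. A band shift alone does not show a gain at your serine.
5. Screen only a soluble preparation that starts low and rises with ATP, scoring (compound − no ATP)/(vehicle − no ATP).
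6. Since a mutant's sensitivity may differ, accept hits after confirming them on wild type, with compound added before cell-free translation.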